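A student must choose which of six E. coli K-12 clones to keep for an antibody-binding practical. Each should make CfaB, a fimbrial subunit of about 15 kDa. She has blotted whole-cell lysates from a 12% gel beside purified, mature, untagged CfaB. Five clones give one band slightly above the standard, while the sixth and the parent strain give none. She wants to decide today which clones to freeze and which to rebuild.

Such bands arise as protein migrates among everything else in its sample, so their positions reflect both the protein and its surroundings.

**1. Should she rebuild the five clones?**

She should not do so on this evidence. Lysate can consistently slow CfaB, placing it above the identical purified protein. Demanding alignment could discard every good clone.

**2. Which gel would settle her choice?**

She needs a lane that belonged on the first gel: purified CfaB mixed into parent lysate before adding sample buffer. She should match growth conditions, cell equivalents and band intensity, then run it beside pure standard, the clones and plain parent lysate. She can freeze clones whose band aligns with the spiked standard and is absent from the parent, then check surface display by antibody agglutination.

**3. Could she simply subtract a known offset?**

No dependable value exists, because the evidence covers one protein in one gel system. The gap between her pure and spiked lanes gives her own shift, and repeat runs set her tolerance.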